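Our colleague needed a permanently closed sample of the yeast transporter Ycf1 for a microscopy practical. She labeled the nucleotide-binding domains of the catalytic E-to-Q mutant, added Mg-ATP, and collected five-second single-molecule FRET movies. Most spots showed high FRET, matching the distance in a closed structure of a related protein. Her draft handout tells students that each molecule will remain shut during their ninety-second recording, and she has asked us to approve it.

The handout's promise is unsupported, because structures and brief movies establish only that closure is common. This substitution holds some transporters shut for many minutes, while others reopen at the wild-type pace.

She should record both the mutant and vanadate-treated wild type (1 mM) against an untreated wild-type control, supplying 5 mM Mg-ATP and saturating substrate throughout. Low-power movies lasting several minutes will give closed fractions and dwell times, corrected for bleaching. Both numbers matter, since vanadate may leave most molecules open. Only a sample that clearly outlasts the control should be called trapped.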